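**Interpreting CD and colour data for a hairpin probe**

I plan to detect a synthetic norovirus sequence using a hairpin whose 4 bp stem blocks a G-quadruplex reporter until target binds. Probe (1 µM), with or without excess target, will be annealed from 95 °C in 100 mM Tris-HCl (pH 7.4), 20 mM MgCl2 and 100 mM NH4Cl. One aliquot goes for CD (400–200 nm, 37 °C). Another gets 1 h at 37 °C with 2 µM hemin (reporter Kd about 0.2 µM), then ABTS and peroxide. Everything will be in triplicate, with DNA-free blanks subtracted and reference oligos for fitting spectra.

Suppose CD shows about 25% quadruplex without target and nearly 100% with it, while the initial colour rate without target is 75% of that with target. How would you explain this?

Your two aliquots differ in an important way: only the colour sample contains hemin. By binding the quadruplex, hemin can pull probe out of the hairpin, and a 4 bp stem should open often enough for this to approach equilibrium within an hour.

We can check whether the effect is large enough. Your CD gives a quadruplex-to-hairpin ratio of 1:3. With roughly 1.4 µM hemin remaining free and a Kd of 0.2 µM, there are about seven bound quadruplexes per unbound one. Hairpin, free quadruplex and complex therefore stand at about 3:1:7, giving roughly 0.63 µM catalyst. With target, the same binding gives about 0.85 µM. The predicted rate ratio is about 74%, essentially what you see.

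Free hemin activity is covered by your blanks, and CD fitting error would have to be implausibly large to explain the gap alone.

Both measurements are therefore probably right: hemin itself switches on much of the target-free probe, so hemin-free CD overstates how well it is blocked. Repeat the CD after an hour with 2 µM hemin, where I would expect about 70% quadruplex without target. To improve contrast, lengthen the stem by two or three pairs and try less hemin, accepting some loss of signal.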